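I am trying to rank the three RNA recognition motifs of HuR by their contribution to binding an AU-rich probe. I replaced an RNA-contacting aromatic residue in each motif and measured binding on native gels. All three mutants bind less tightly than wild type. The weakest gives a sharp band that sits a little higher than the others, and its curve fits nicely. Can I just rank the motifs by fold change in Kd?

Not yet, because that higher band may contain additional HuR. Your substitution barely changes the protein's mass, but in a protein that associates with itself, inactivating one binding domain can favor multimers. Domains left without RNA might stick to one another, although that explanation is unproven.

Shape and charge affect migration too, so test size directly. For wild type and every mutant, perform size-exclusion chromatography with probe at protein concentrations below, near and above half saturation. Blot the fractions for HuR, and include probe-only and protein-only injections. What matters most is whether the complex keeps the same size as wild type or gets heavier as protein increases.

You can also chase preformed complexes with increasing unlabeled RNA. Conversion to a faster band suggests that surplus protein is moving onto the competitor. Direct release of free probe settles little, since both a stable oligomer and a 1:1 complex can behave that way.

Rank by RT ln[Kd(mutant)/Kd(wild type)] only when subunit counts agree. List any other mutant separately with its apparent Kd and size, however well its curve fits.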